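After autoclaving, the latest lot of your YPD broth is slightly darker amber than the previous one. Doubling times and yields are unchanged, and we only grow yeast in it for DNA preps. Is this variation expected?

Yes, a slight difference in amber color between lots of YPD is normal. With doubling times and yields unchanged, you can keep using it for DNA preps without changing your protocol.

Yeast extract and peptone are biological ingredients whose color varies from lot to lot. Their amino groups also react with glucose during autoclaving (Maillard browning), so small differences in composition or time spent hot show up in the finished broth. The color is largely discarded with the supernatant when you pellet the cells.

If you would like paler, more consistent batches, any of these will help:

- Autoclave at 121 °C for 15 to 20 minutes for volumes up to about a liter, keeping bottle and load sizes similar.
- Remove the bottles as soon as it is safe, and avoid autoclaving them twice, since browning continues while they are hot.
- Sterilize through a 0.2 µm filter if you ever need minimal color, for example for optical measurements.

When reading OD600, blank with uninoculated broth from the same batch so that the color does not offset your readings.

A future batch would only need replacing if it turned dark brown, smelled burnt, became cloudy or gave slower growth. In that case, check the autoclave cycle first, and send us the lot number if a fresh preparation does the same.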